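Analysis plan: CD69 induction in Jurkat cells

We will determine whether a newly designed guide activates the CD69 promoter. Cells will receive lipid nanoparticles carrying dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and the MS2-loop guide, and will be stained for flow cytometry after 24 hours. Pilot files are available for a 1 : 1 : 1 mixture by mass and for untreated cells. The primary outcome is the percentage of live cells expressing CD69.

The pilot will be classed as inconclusive, because surplus MPH can activate promoters without a targeting guide. We will start from 0.8 : 0.00625 : 1 by mass (dCas9-VP64 : MPH : guide), which remains unverified for CD69. Using separate particles, we will give 100,000 cells 80 ng dCas9-VP64 mRNA and 100 ng guide, varying MPH from 100 to 0.1 ng, plus zero. Every dose will have a matched scrambled MS2-loop control. We will judge the guide at the lowest dose that nearly maximises targeting minus scrambled percent positive while scrambled stays near untreated.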